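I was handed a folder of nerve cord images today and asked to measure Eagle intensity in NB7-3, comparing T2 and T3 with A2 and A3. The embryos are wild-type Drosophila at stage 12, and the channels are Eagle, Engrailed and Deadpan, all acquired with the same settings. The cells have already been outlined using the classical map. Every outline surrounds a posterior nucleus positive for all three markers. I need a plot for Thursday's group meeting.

My first question is whether the outlines capture the same cell in both regions. That becomes a problem with NB3-3, because the thorax has a fifth Eagle-positive neuroblast, the proposed NB3-4, in its expected position. Separating those neighbours calls for Msh.

Both of those cells are Engrailed-negative and lie in row three, though. Mine are posterior and Engrailed-positive, so neither can have slipped into this set. The classical identification holds, and I can use the images as they are.

The only other Eagle-positive precursor with Engrailed is NB6-4. I will do the ordinary check that each outline is on the row seven cell and excludes neighbouring progeny. Stage 12 also comes before thoracic NB7-3 dies, so the age is suitable.

Next I will take the mean Eagle intensity inside each outline and subtract local background at the same depth. I will average the thoracic and abdominal values separately for each embryo. Thursday's plot will show those as connected pairs, with the embryo as the unit of replication.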